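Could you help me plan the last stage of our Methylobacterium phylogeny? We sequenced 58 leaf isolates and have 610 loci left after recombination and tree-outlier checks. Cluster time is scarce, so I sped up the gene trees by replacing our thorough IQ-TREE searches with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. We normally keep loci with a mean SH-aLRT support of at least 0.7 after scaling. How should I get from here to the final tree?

Apply your usual cutoff to the trees you already have. A speedup calls that cutoff into question when it involves moving to FastTree, whose SH-like values are so much higher that an IQ-TREE threshold may exclude hardly anything. Your command shortens the search but still uses IQ-TREE's model selection and SH-aLRT calculation, for which 0.7 is a reasonable starting point.

For each locus, add up the internal branch supports, divide by the number of those branches, and divide again by 100. Branches with zero support belong in the count. Keep loci scoring 0.7 or above, and look at the histogram and the proportion kept, as you would in any run.

Next, concatenate those alignments and spend your remaining cluster time on several independent IQ-TREE searches with model selection. Build a tree from all 610 loci as well and note any clades that change, since better-supported gene trees do not guarantee a more accurate species tree. In your methods, give the program, models, threshold and retained proportion.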